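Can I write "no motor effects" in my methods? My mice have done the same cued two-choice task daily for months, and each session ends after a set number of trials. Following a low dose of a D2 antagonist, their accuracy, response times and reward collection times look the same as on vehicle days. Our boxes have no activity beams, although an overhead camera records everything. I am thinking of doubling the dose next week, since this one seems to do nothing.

That wording could declare movement normal in mice that are moving substantially less, and you might double a dose that already works. Everything you listed is a trained reaction to a signal. Spontaneous movement can be more sensitive to dopamine blockade, possibly because long practice makes cued actions less dependent on dopamine.

Your videos let you test this separately. Track each mouse's body centre, using identical settings for all recordings. Divide distance travelled by minutes recorded, since your sessions vary in length. Do this for the intervals between trials too, leaving out trips to the reward. Then compare drug with vehicle within each mouse and report the difference with a confidence interval.

If distance per minute drops, write that task performance was preserved while activity decreased. Should you need an effect on the task, pilot a longer wait after injection before increasing the dose.

The evidence behind this advice is narrow, and the ordering could differ in your task, so let the tracking settle it. Reduced movement alone would not prove that the drug acted in the brain.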